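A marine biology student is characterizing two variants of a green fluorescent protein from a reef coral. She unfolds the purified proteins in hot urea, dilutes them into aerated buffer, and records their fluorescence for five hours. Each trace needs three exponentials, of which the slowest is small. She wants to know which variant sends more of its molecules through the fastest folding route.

1. How can three phases arise in her traces?

Mature chromophores survive unfolding and shine again upon folding, conventionally through two routes with correct or incorrect proline isomers. Any immature molecules must also oxidize, which adds a later phase. In GFP, this typically accounts for 10–20% of recovery at around 0.02 min⁻¹.

2. How should she identify her slowest phase?

She should denature each variant with 5 mM dithionite, dilute into the same aerated buffer without dithionite, and fit F = A[1 − exp(−kmat·t)]. Agreement between kmat and the freely fitted third rate supports maturation, especially if the variants mature at different speeds. Borrowing GFP's rate is unsafe because variants span roughly a tenfold range. The immature population is only inferred, so she can also check that removing oxygen suppresses the phase.

3. Which quantity answers her question if the rates agree?

She should compare A1/(A1 + A2), using the two faster amplitudes. Including A3 in the denominator would make a preparation richer in immature protein appear to use the fast route less.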